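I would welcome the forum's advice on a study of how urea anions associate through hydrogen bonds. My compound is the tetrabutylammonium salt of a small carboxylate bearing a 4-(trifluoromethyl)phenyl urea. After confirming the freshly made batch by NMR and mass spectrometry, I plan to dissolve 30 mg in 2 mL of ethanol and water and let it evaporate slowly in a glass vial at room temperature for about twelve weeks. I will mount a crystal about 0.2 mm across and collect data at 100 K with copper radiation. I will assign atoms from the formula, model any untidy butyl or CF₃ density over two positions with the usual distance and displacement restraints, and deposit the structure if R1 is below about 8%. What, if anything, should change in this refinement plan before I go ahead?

Your plan assumes that the crystal has the formula of the fresh batch, although twelve weeks in wet ethanol separate the two.

The data collection looks sound, since copper radiation at 100 K suits a small organic crystal. Butyl and CF₃ groups are also very often disordered. Included solvent, crystallisation of the neutral acid, or cleavage or cyclisation of the urea should reveal themselves through extra peaks, a missing cation or different connectivity.

A change at the CF₃ group could be harder to see. It lies para to a urea nitrogen, and deprotonation there can promote fluoride loss, followed by hydrolysis to a carboxyl group. Your carboxylate is only a weak base in aqueous ethanol, but it becomes more basic if evaporation leaves it poorly solvated. I would expect any reaction to be slow, yet cannot exclude it over twelve weeks, and a minor, less soluble product can crystallise first.

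Would your refinement catch that? Not reliably. Oxygen and fluorine scatter similarly, so a carboxyl group, especially one sharing a site with CF₃, could be absorbed into a restrained two-position model with R1 still below 8%. You would then mistake a strong hydrogen-bonding group for a very weak acceptor, undermining the point of the study.

I think intact CF₃ is the likelier outcome, but I would make deposition depend on two checks rather than on R1 alone. First, before splitting or restraining that group, inspect its omit map and free refinement. Three tetrahedrally arranged peaks or a ring of density about 1.33 Å from carbon support CF₃, whereas two peaks around a planar carbon at roughly 1.25 Å, with short contacts to N or O, suggest carboxyl. Second, run mass spectrometry and fluorine NMR on rinsed crystals from the same vial, and assign the atoms from what those crystals contain.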